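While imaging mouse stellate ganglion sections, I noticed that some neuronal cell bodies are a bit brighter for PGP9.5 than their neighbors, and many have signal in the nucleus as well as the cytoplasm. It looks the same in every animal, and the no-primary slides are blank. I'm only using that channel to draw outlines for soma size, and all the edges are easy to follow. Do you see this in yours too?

I don't have slides of my own, but that is normal PGP9.5 staining. The protein, UCHL1, is small and soluble and is found in both nucleus and cytoplasm, and its level varies between neighboring neurons. With consistent staining, blank controls and clear edges, you can carry on outlining.

Just include dim cells as readily as bright ones, and measure only profiles with a visible nucleus so that glancing cuts don't pull your sizes down.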